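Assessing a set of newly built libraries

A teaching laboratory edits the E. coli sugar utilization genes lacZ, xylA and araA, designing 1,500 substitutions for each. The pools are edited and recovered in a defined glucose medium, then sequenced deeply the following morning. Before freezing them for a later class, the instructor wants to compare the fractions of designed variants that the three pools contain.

Counts taken this soon can mislead when the edited genes are essential and presence is read as function. Defective variants then linger for different times in different libraries, and further growth is needed to clear them. Here the cells are growing on glucose, which requires none of the three enzymes, so there are no doomed variants awaiting removal. Use the morning's data directly. Apply the same read threshold at comparable depth, count the substitutions detected in each pool, and divide by 1,500. These fractions describe library completeness and say nothing about enzyme activity.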